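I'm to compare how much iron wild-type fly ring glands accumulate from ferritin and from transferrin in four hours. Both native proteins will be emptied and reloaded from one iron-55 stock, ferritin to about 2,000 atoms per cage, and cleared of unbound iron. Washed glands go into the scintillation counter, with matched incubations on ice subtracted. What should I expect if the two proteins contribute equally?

Protein stuck to the surface is the first thing anyone would query, and the cold subtraction accounts for it. I also notice that I'm comparing carriers of vastly different capacity through a label. That can hide the larger carrier's contribution when the label rides on the protein. Ferritin-GFP can be invisible in glands apparently supplied by ferritin, perhaps because each tag represents about a thousand iron atoms, or because it impedes entry.

Both explanations need a tag on the protein, though, and mine have none. The label is the iron, from a single stock, so a count represents the same amount whichever protein brought it.

Equal contributions should therefore give equal net counts. I'll run the assay as planned, convert counts to iron using the stock's specific activity, and compare the two directly.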